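Culturing marrow from knockout mice is meant to show whether a gene acts within bone-resorbing cells. Yet such marrow can produce extra resorbing cells when deleting the gene in the dish does nothing detectable. Life in the mutant animal possibly primes or enriches the precursors.

Similarly, physiologists return a primate retina to darkness to check recording stability. Responses to weak flashes can then read high, probably because intervening light has weakened a suppression that operates in darkness. Neither defined medium nor restored darkness resets living tissue.

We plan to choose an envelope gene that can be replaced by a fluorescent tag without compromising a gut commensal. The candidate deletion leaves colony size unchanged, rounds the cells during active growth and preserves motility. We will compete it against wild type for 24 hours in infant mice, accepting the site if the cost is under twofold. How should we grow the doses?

The challenge is fixed, but the period before it is open, and organisms bring their earlier condition into a challenge. Here the culture tube stands where the donor mouse or earlier light stood. Some envelope mutants lose their abnormal shape on reaching stationary phase, and may then survive entry into the gut better, though that explanation is untested. A costly site could pass as neutral.

Because overnight cultures can hide most of a colonization defect, qualify the site in both growth phases. Image both strains in the inoculum medium, then prepare an exponential pair and a stationary pair at equal viable doses. Calibrate by plating, since rounding can distort optical density. Divide each animal's output strain ratio by that of its inoculum, and accept the site only if both arms meet the limit.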